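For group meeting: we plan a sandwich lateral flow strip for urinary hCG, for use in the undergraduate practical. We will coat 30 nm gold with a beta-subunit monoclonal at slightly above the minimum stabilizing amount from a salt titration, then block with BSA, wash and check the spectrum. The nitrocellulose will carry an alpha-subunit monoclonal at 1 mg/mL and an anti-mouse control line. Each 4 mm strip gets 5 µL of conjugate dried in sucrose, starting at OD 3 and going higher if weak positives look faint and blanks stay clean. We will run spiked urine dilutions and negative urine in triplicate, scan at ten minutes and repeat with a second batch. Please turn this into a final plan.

Our 5 µL of conjugate at OD 3 holds roughly three billion particles, carrying perhaps a hundred or so femtomoles of usable binding sites. A 100 µL sample at 25 mIU/mL brings about 7 femtomoles of hCG, so we have antibody to spare near the detection limit. The gold is on the lean side for a strong colour, and weak positives may be faint, but we already intend to raise the OD if that happens.

What if we have far more hormone? The test line holds a few picomoles of antibody at a typical dispensing rate, so somewhere in the thousands to tens of thousands of mIU/mL, free hCG could begin crowding out the gold-bound hormone and weakening the line. That estimate is rough, and it would matter for urine from an established pregnancy. We choose our own spikes, though, and have no need to go that high. Spiking also largely avoids the beta core fragment that can occupy some beta antibodies in pregnancy urine.

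Could LH compete through the shared alpha subunit? At ordinary urinary levels it would occupy very little of the test line, and an hCG-specific beta antibody should give it no label. Our negative urine would reveal trouble there anyway. Aggregation is covered by the salt titration and spectrum, while poor release from the pad would show as retained colour and a weak control line. None of this calls for an extra experiment.

We'll go ahead as written, coating, blocking and checking the gold, striping the alpha antibody at 1 mg/mL with the anti-mouse control, and drying 5 µL of OD 3 conjugate in sucrose per strip. We'll run negatives and spikes from about 10 to 1,000 mIU/mL in triplicate, scan at ten minutes, and raise the OD only if weak positives are faint and blanks stay clean. The second batch then repeats whichever loading we settle on.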